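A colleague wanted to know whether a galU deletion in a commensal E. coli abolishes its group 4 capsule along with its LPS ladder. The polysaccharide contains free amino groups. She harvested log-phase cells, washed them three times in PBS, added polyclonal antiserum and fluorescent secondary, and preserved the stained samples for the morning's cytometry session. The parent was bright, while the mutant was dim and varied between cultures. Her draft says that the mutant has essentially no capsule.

Weak live staining cannot support that conclusion. The parent has LPS-linked O antigen that withstands washing, so its brightness says nothing about capsule retention. The mutant has only loosely attached polymer, much of which may have left with the supernatants. Preserving cells after staining comes too late.

She should repeat the experiment with fixation first. After one gentle spin and no washes, the cells go into plain PBS with 0.5% formalin at 2 × 10^7 cells/mL and are mixed overnight at room temperature. She can then wash out the fixative, stain as before, and report mean fluorescence minus the secondary-only mean.

The amino groups are no reason to rule this out. Polyclonal recognition can survive the treatment, and those groups probably allow formaldehyde to secure the capsule to the cell.

Because the evidence is narrow, she should process several independent cultures both ways, alongside polymer-negative and preimmune controls. Strong, reproducible staining after fixation, with negative controls, would overturn her draft. An antibody against a periplasmic protein should also fail to stain, confirming that she is detecting surface polymer.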